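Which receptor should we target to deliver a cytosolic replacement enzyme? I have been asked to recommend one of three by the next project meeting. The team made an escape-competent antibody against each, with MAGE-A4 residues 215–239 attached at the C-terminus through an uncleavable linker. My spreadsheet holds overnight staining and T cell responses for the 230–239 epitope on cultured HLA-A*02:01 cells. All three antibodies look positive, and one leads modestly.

Presentation demonstrates cytosolic entry only when the epitope needs the cytosol to become presentable. The proteasome's C-terminal cut supplies that requirement, and our constructs bypass it by ending at 239. Such fusions can load surface MHC-I from outside, even with an upstream flank and an uncleavable linker. Most of my spreadsheet could be background, so its leader may be the wrong receptor. More controls would expose the problem, but I need new constructs to remove it.

1. I will add native downstream sequence through about 252–255, a tail of 13–16 residues. This is the change that matters most. Even one residue can block surface loading, but tails of six or fewer may give no presentation after uptake, probably because the proteasome removes them poorly.
2. I will retain the 15 upstream residues, since a bare epitope on a glycine-serine linker may go unpresented.
3. I will screen tails of 7, 10, 13, and 16. The suggested lengths rest on one epitope and one antibody platform, and the mechanism is inferred. Each fusion gets 3 hours at 4 °C and, separately, 18 hours at 37 °C, near 4 µM for staining or 0.2–1 µM for T cells. I will take the strongest that is positive warm and negative cold.
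4. I will require background signal from that insert on an escape-deficient carrier, and from each active fusion on HLA-matched cells lacking its receptor.
5. I will check that TAP knockout substantially reduces presentation. Inhibiting the proteasome, ERAP1, or ER-to-Golgi transport should nearly eliminate T cell activation while sparing the response to pulsed minimal peptide. Partial inhibition would point to mixed routes. I will read interferon-gamma here, because drug toxicity distorts lysis.

Then I will compare the three antibodies with the same validated insert and recommend a receptor. For this meeting, I will report that the current data cannot settle the choice.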